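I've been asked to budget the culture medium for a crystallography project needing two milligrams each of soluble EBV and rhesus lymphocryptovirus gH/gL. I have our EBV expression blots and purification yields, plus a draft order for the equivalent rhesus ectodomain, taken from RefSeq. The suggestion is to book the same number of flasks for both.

I can't borrow the EBV yield on similarity and matching vectors alone. This ectodomain spans residue 614, where RefSeq rhesus gH has a probable assembly error. Translation stays in frame, but a cysteine disappears and expression suffers severely. My budget could fall far short.

I'll hold the order, check every residue against the independent long-read genome and related gH proteins, and substitute the resequenced version. Then I'll pilot both versions beside EBV, since the penalty is unquantified and correction needn't equalise yields. Litres required will be two milligrams divided by the corrected construct's purified milligrams per litre.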